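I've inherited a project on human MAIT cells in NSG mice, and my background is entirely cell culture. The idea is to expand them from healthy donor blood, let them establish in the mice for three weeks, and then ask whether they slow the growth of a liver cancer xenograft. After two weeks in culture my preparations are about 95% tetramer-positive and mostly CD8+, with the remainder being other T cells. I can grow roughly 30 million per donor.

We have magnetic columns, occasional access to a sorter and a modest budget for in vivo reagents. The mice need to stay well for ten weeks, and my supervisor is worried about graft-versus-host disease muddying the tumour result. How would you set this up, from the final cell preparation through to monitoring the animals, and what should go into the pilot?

I would sort the final product and run a full ten-week pilot. At 95% purity, five million cells include 250,000 other T cells, enough to risk graft-versus-host disease (GVHD). Poor MAIT persistence is your other main risk.

1. Sort live CD3+, MR1/5-OP-RU tetramer+ cells to at least 99%, rest overnight and freeze spare aliquots. Columns using tetramer-PE and anti-PE beads are the fallback. Avoid depleting antibodies, since anti-CD8 targets your graft and anti-CD4 misses CD8+ contaminants.

2. Have an experienced colleague inject cells intravenously in 100 to 200 µl PBS. Skip irradiation, which accelerates GVHD.

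3. Pilot two donors at one and four million cells, with three mice per donor and dose, plus tumour-only controls.

4. At week three, implant about three million mycoplasma-free Huh7 or HepG2 cells subcutaneously in Matrigel. First check killing in culture with and without 5-OP-RU, since it may require added ligand.

5. Weigh, measure tumours and score fur, posture and activity two or three times weekly, using approved endpoints, typically 15 to 20% weight loss.

6. Count human tetramer-positive and tetramer-negative T cells in blood fortnightly, as rising negatives warn of GVHD. Examine livers in extra mice at week three, and liver, spleen and tumour at the end.

If MAIT cells disappear, dose after tumour implantation or add human IL-15, which also supports contaminants.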